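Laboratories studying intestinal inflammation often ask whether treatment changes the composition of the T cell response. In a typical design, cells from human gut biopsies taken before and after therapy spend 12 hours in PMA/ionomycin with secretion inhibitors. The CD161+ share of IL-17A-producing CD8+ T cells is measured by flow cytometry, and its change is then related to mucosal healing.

An experienced cytometrist notices that CD161 is being read after powerful stimulation. This sharply reduces its surface expression, apparently through internalization. A surface stain therefore understates the CD161+ share, and a supposed treatment effect could reflect altered marker loss.

The remedy is to detect CD161 in permeabilized cells. Following viability, CD3 and CD8 staining, cells are fixed and permeabilized with Foxp3 buffers and Fc-blocked. Clone DX12, which still recognizes its target, goes in with the cytokine antibodies for 30 minutes at 4°C, followed by two permeabilization buffer washes. At each visit, the CD161+ IL-17A+ count is divided by the total IL-17A+ count within CD8+ T cells. The change in this fraction, which covers both surface and internal protein, is then compared with healing.

Support for the approach is narrow, and restoration may be incomplete. A pilot should confirm that it brings stimulated CD161+ frequencies closer to unstimulated values than surface staining does. IL-17A must still be measured directly, since CD161 is a poor substitute after this stimulus.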